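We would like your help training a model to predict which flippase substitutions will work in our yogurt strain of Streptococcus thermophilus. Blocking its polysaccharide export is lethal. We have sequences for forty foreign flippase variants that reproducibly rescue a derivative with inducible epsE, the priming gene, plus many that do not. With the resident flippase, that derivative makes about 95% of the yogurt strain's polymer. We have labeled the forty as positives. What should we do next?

Check the labels before fitting anything. At present they describe survival with induced epsE, and most positives could be negatives in the yogurt strain. The five percent shortfall belongs to the resident flippase. It puts no limit on the added demand that an inefficient variant will meet, so your model could learn to recommend proteins too weak to use.

1. Record each hit's polymer per cell mass and morphology against both resident-flippase strains, to identify marginal performers.
2. Give the yogurt strain an inducible second copy of its flippase, leaving epsE alone. Maintain induction to avoid suppressors while introducing each variant behind the resident flippase promoter and ribosome-binding site.
3. Run dilution plates for all forty, plus resident and unmutated foreign controls. Measure colony size and the fraction of colonies that form without inducer.
4. Assign a positive label only when growth and polymer persist after deletion of the second copy.

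Train on these new labels, retaining the old ones as a separate variable. No blanket correction can substitute, because no general transfer rate is established and you need to know which sequences fail.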